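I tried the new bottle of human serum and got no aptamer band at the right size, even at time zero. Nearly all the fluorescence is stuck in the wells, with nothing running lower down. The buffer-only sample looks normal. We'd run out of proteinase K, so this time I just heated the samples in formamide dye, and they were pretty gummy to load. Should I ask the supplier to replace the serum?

No, keep the serum. The missing proteinase K is much the likeliest cause. Heating undigested serum makes a gummy mass of protein that traps the aptamer in the wells. Nuclease digestion would give you fragments lower down, and your normal buffer sample shows that the aptamer and gel are fine.

Once you have more enzyme, stop each time point with about 10 mM EDTA and 0.5% SDS, then digest with 0.5 to 1 mg/mL proteinase K for 30 minutes at 50 to 55 °C. Only then add formamide dye and heat. The samples should pipette easily, so dilute and digest longer if they are still viscous. You can freeze stopped samples at minus 80 °C while you wait for the order.

If you need a result sooner, dilute the samples, extract with phenol and chloroform at about pH 8, and ethanol precipitate with glycogen. Check recovery, since hydrophobic dyes can pull an aptamer into the organic phase.

Before repeating the whole time course, run time zero in the new serum with and without digestion, alongside the buffer control and any old serum you have. Add the stop solution before the aptamer for a true zero. I expect digestion to restore the band. If signal still sticks, load less serum per lane or extract after digesting.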